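An immunologist injecting antibody against Ly6G expects to remove only neutrophils. In allergic mouse lungs, however, many eosinophils bear Ly6G too, and their numbers can fall, probably by direct depletion. Neutrophils then seem responsible for both cells' work. An intervention aimed through a marker follows that marker wherever the current conditions put it.

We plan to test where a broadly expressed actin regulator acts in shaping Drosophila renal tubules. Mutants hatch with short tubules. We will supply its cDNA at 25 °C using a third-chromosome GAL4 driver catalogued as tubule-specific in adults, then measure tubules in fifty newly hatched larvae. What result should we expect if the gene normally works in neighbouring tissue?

The targeting depends on a pattern recorded in a different biological state, and cells excluded in one state may be included in another.

- Ly6G corresponds to the driver's activity.
- Neutrophils correspond to tubule cells.
- The allergic lung corresponds to the embryo, where tubules elongate.
- Eosinophils correspond to any neighbours expressing GAL4 then.

Expect no rescue if the driver is clean in embryos. If it reaches the relevant neighbours, the tubules could recover and falsely suggest autonomy.

Nothing yet says which applies to this driver. But in C. elegans, the reputedly excretory promoters pgp-12 and glt-3 also operate in other embryonic tissues, leaving rescue at hatching short of proof. Cross the fly driver to a fluorescent reporter at 25 °C, and inspect entire embryos from tubule budding to hatching. If signal appears elsewhere, find a driver confined to tubules over that interval, and repeat the rescue before assigning a site of action.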